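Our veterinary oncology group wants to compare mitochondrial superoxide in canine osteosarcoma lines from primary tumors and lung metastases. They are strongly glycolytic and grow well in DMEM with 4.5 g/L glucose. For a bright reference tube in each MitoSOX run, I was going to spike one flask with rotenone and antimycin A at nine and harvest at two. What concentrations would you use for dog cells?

The medium probably matters more than the dose. While glucose is available, even heavy dosing for five hours may leave glycolytic tumor cells dim. Wash that flask twice with warm PBS, then add glucose-free DMEM containing 0.5 µM rotenone and 100 µM antimycin A, trying 1–10 µM antimycin in parallel. Starvation alone does little, but starvation with the inhibitors can raise MitoSOX sharply. Experience varies among laboratories, and dog cells may differ, so first test each line with and without inhibitors in both media, excluding dead cells.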